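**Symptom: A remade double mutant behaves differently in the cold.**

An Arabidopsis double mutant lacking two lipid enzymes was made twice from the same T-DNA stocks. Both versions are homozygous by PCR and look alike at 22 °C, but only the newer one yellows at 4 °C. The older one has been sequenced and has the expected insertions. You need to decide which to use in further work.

**Possible cause:** The crosses fixed different structures beside a shared insertion. A PCR-homozygous stock can be mixed for a large rearrangement that changes neither the bands nor growth in the warm. The older line's sequence therefore cannot vouch for the newer one.

**Action:** Obtain long reads from both cold-tested seed lots and assemble their insertion loci separately. Plot depth relative to the genome median over several hundred kilobases on each side. A plateau near 2 indicates a homozygous duplication, and 1.5 a heterozygous one. Test whether yellowing cosegregates with any variant before choosing a line.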